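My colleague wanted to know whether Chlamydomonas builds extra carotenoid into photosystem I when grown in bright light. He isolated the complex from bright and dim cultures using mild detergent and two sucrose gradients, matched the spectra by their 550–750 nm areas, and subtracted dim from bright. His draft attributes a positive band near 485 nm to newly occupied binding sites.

That assignment is premature, because loose carotenoid can accompany the complex unequally through both gradients and create the same band. He should pass both preparations through one more gentle gradient side by side, collect matching complexes, and compare the differences before and after. Only a band that holds steady supports integral pigment. Its disappearance, with the red region unchanged, points to loose pigment, while partial loss warrants another run. This check is not established for algae, and weak binding could matter in light acclimation, so he should report both stages.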